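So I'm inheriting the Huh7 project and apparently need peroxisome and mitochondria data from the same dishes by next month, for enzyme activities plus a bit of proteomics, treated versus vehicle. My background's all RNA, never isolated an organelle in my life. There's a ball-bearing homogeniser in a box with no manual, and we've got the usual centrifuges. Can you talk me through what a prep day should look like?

I'd homogenise, pellet crude organelles, then separate them on an iodixanol gradient, because you want enriched fractions for your assays and any single pellet contains both organelles. Book an ultracentrifuge and practise once on untreated cells. Aim for at least three independent preps, processing treated and vehicle together, starting with five 15 cm dishes each.

The day before, chill 250 mM sucrose, 10 mM HEPES pH 7.4, 1 mM EDTA and 0.1% ethanol (which protects catalase). Layer 20, 25, 30 and 35% iodixanol, keeping it isotonic, and let it diffuse overnight in the fridge.

In the morning, add protease inhibitors and keep everything cold. Wash and scrape the cells, pellet at 300 g for five minutes, and resuspend in 2 ml buffer. The homogeniser takes a syringe on each port, and the ball sets the clearance. Start near 12 µm, flush out air, and push the suspension back and forth. Check with trypan blue every five passes, stopping at about 80% breakage with intact nuclei, since peroxisomes leak easily.

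Spin at 1,000 g for ten minutes to remove nuclei, then spin the supernatant at 3,000 g for ten minutes for your mitochondrial pellet, and wash that once. Spin the 3,000 g supernatant at 20,000 g for 20 minutes. Gently resuspend this pellet, load it on the gradient, and run at 100,000 g for two hours with slow braking. Collect twelve fractions, expecting peroxisomes below the remaining mitochondria.

Locate the peaks with catalase and succinate dehydrogenase assays. Measure respiratory or latency-dependent activities fresh, and snap-freeze the rest in aliquots. Dilute and pellet proteomics samples to remove iodixanol, and blot for PMP70, VDAC and calnexin. Save some of every step, including homogenate, because treatment can change recovery and mimic an activity change.

Without an ultracentrifuge, or if time runs short, use the two crude pellets. They're adequate for organelle-specific enzymes and comparative proteomics, though they won't establish where a protein lives. If you need that, compare each protein's profile with markers across about nine pellets at increasing force. This can distinguish the two organelles even though no pellet is pure, probably because the larger mitochondria sediment sooner. Separation varies between cells and labs, so blot a pilot first, watching for ER tracking the peroxisomes.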